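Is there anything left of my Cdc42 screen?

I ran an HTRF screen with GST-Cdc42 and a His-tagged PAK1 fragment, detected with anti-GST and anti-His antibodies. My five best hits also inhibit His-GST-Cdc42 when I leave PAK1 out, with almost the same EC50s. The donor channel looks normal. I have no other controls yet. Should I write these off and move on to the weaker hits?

Curves like yours can arise when a compound disturbs tag detection, but also when it binds Cdc42, which is in both assays. GST dimerises, so some control signal may pass between molecules, and a ligand could change their association. That mechanism is unproven, but matching EC50s cannot condemn a hit, since one binding event could drive both curves.

Keep all five until you have tested His-tagged GST with no Cdc42 attached. Adjust His-GST-Cdc42 to give the primary assay's signal, then use His-GST at that same concentration with the same antibodies and buffer. Run dose responses in all three assays together.

Write off anything that inhibits His-GST over a similar range to the primary assay. Anything that spares it is a candidate Cdc42 binder, so measure its binding to Cdc42 without GST by thermophoresis or SPR. There is little evidence on how often such candidates hold up, and aggregating the target could give the same curves. For those that bind, check disruption of the native complex by co-immunoprecipitation, normalised to recovered bait.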